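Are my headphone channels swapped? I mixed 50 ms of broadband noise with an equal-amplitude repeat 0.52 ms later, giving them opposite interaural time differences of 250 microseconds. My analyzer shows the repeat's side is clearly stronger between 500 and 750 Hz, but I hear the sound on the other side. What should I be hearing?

People usually let that band decide because long-term phase is neutral, but this ignores the remaining spectrum. Plot left-minus-right level across your whole bandwidth. You will see its sign keep flipping, which leaves little overall pull, so hearing the first noise's side is expected. Even the overlapping portion favors it, possibly because the brain stresses moments when a band's envelope is growing, when timing tends to point to the lead. Now shorten the delay to 250 microseconds, matching your interaural difference. All level differences then agree, and the image should cross to the repeat's side.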